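A blocker reports on everything it touches, whatever we intended it to test.

In sea urchin embryos, a little Smad6 mRNA inhibits the developmental signal BMP. Slightly more also suppresses the Nodal pathway, probably because their machinery is related. The resulting tissue changes make BMP's role look too large.

In mouse heart cells, ranolazine inhibits a sodium current that prolongs each electrical impulse. Yet impulses get longer, probably because other currents are affected. Both experiments confuse a combined effect with a single target's role.

**Exercise**

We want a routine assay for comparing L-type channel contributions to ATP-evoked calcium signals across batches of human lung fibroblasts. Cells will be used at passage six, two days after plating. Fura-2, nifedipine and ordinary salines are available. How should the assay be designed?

**Solution**

Measuring a contribution by inhibition invites the same confusion, since side actions enter the difference too. Nifedipine stands where Smad6 did, and resting calcium is the second thing disturbed. Raising it could shrink the ATP response and give a channel-free batch an apparent L-type component.

Limited evidence shows that nifedipine itself can raise lung fibroblast calcium at just 1 µM. Unlike Smad6, it has no established selective dose here. Screen each batch first with 50 mM KCl, replacing NaCl, followed by ATP. Where depolarisation evokes entry, image fresh cells for two minutes before nifedipine and five to ten minutes during it, alongside vehicle. Proceed to ATP if the trace remains level. Otherwise substitute an unrelated blocker, checked the same way.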